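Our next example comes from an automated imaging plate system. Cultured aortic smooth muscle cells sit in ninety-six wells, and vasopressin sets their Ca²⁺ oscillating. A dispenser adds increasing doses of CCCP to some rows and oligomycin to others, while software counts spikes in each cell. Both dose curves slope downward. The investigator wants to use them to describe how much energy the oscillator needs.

Notice that the only check on CCCP is a drug that backs up the respiratory chain. With the synthase blocked by oligomycin, electron carriers stay reduced and more readily form reactive oxygen species, or ROS. Those can silence oscillations themselves. A tidy dose curve cannot help you, because more drug may mean both less ATP and more ROS.

So redesign the plate. Duplicate every condition, vehicle included, and give the duplicates 10 µM MitoTEMPO, a mitochondrial antioxidant. For each well, take one minus the ratio of spiking after treatment to spiking before it. Compare those values with and without antioxidant across independent cultures. On a sister plate, read total ROS alongside superoxide, which can look flat on its own.

Suppose the antioxidant lifts only the oligomycin curve. Then your matching curves concealed different mechanisms. If it lifts both, ROS may underlie both. If it lifts neither, make sure it actually suppressed ROS, and measure ATP.

Published findings conflict, and cultures may differ from arteries, so find out how much rescue your own cells show.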